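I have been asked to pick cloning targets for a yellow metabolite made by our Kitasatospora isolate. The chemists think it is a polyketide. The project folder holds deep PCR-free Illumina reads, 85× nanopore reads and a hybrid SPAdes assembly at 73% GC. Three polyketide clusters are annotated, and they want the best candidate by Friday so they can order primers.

Normally I would rank those three, but the true producer might not be among them. SPAdes begins with short reads, and at this GC their blind spots can swallow entire clusters despite plentiful nanopore coverage.

I'll give Canu just the long reads, polish with Pilon, annotate both versions and match their clusters by nucleotide sequence. Anything newly recovered and supported by raw reads joins my shortlist before we buy primers. Some labs get nearly complete hybrids and others don't, so I need that alignment to see whether ours lost anything.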